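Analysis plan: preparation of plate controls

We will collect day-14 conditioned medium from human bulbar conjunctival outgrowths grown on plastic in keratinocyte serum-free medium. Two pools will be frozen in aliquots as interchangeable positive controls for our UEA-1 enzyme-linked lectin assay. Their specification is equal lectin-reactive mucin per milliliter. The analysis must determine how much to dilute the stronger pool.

The pools will be matched with the UEA-1 assay itself. Its signal would be misleading as evidence of ongoing MUC5AC production, because such outgrowths continue to release mucin at day 14 despite undetectable MUC5AC transcript and near-complete loss of the full-size protein from lysates. Our specification concerns only how much lectin-reactive material is in each tube. The identity of that mucin and the time of its synthesis do not enter the decision.

Both pools will be serially diluted and assayed in triplicate on one plate, with a common mucin standard and unconditioned medium as the blank. We will subtract the blank, interpolate readings within the standard curve's working range, and correct for dilution. Concentrations will be expressed as standard equivalents per milliliter.

The dilution factor will be the higher concentration divided by the lower. If that ratio were 1.5, for example, we would add one volume of unconditioned medium to two volumes of the stronger pool. We will then assay the pools side by side again and aliquot them once they agree within the assay's repeatability.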